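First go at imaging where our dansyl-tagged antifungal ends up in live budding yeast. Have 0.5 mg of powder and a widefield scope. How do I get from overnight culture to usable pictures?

Start with log-phase cells and 10 µM probe for 30 minutes, but check your filters first. Dansyl excites near 335 nm and emits around 500 to 550 nm, so a standard DAPI bandpass misses much of it. You want UV excitation (365 nm works) with longpass or green emission.

- Dissolve the powder in its vial at 10 mM in dry DMSO, which takes 100 µL if the molecular weight is 500. Freeze aliquots in the dark.
- Dilute the overnight to OD600 0.15 in synthetic complete medium, since YPD fluoresces, and grow for about four hours at 30 °C.
- Label 100 µL portions with 1, 10 and 25 µM probe, alongside a DMSO control, keeping DMSO matched and below 1%.
- Settle cells on concanavalin A-coated glass and image before and after one quick rinse, because the probe may wash out.
- Use a 60x or 100x oil objective that transmits UV. Focus in brightfield to limit bleaching, then try 100 to 500 ms, with identical settings for the control.

If cells are dim, try an hour's labelling or a pump-deficient strain such as a pdr5 deletion. Propidium iodide will flag dead cells, which often stain brightest. Dansyl also brightens in hydrophobic surroundings, so confirm any apparent target with a red organelle marker and competition by the untagged drug.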